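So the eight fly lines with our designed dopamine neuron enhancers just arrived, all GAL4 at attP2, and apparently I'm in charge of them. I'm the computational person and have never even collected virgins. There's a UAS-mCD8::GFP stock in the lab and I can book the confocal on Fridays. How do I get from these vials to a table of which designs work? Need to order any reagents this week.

Cross each line to UAS-mCD8::GFP, stain the offspring's brains for GFP and tyrosine hydroxylase (TH, which marks dopamine neurons), and count the overlap. Allow about six weeks.

This week, order chicken anti-GFP, rabbit anti-TH validated in flies, goat anti-chicken Alexa 488 and anti-rabbit 568, normal goat serum, paraformaldehyde, Triton X-100, Vectashield, slides, spacers and two pairs of fine forceps. Request TH-GAL4 and an enhancerless GAL4 at attP2 from Bloomington as controls.

Flip your stocks into duplicate vials now. You only need virgins from the UAS stock: clear the adults, then collect females within eight hours at 25°C, with a labmate checking your sexing. Cross five to three GAL4 males, removing the parents after five days. Offspring emerge from day ten, so practice dissecting meanwhile. If the stocks carry balancers, select against their markers.

On a Monday, dissect eight brains per line from flies about five days old. Fix for 20 minutes in 4% paraformaldehyde, wash in PBS with 0.3% Triton, and block in 5% serum. At 4°C, give primaries two nights (GFP 1:1000, TH 1:500) and secondaries one (1:500), washing after each. Mount Thursday and take 20x stacks Friday at fixed settings.

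For five brains per design, tabulate the fraction of GFP cells that are TH-positive, the dopamine clusters covered, and off-target expression. Decide your pass threshold before looking. Call a GFP-negative design inactive only if its TH clusters match the controls, since a working enhancer can look silent if the neurons are lost or altered. If TH is absent everywhere, restain. If just the target clusters lack it, list the design as inconclusive, keeping all eight in your success rate's denominator.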